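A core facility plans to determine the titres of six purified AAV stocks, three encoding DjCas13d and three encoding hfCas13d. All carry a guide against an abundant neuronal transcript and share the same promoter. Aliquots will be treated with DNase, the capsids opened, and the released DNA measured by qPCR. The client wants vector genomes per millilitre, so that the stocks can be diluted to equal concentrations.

**Scope.** Enzyme choice matters when Cas13d acts on an abundant RNA and gene expression is the readout. In transfected 293FT and neuro-2A cells, DjCas13d then typically alters hundreds of other genes and hfCas13d far fewer, although results differ among labs and users should check in their own cells. This assay counts packaged DNA from purified particles. No cells are transduced and no transcripts are measured, so that difference cannot bias the count.

**Measurement.** One primer pair in the shared promoter will serve for all stocks. We will run three dilutions of each in triplicate, alongside a linearised plasmid standard curve, no-template wells and a DNase digestion control. Runs will be accepted if amplification efficiency is 90 to 110 percent and the controls behave as expected.

**Calculation.** Copies per reaction will be divided by template volume in millilitres and multiplied by the total dilution factor, with the usual adjustment for single-stranded genomes against a double-stranded standard.

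**Decision.** We will analyse all six stocks identically and dilute them to match the lowest titre.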